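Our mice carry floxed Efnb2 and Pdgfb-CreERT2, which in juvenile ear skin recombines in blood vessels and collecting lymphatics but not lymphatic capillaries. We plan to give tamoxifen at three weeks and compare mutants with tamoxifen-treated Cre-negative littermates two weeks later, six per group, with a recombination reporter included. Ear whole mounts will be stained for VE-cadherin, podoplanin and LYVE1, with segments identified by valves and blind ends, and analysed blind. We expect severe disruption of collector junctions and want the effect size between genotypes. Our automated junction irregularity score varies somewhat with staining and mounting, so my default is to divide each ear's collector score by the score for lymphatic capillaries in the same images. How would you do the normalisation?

Dividing by the capillary score is valid if staining and mounting affect both vessel types proportionally and if genotype leaves the capillaries unchanged. Sharing an image makes the first condition plausible, although the naturally discontinuous button junctions of capillaries need not respond to staining as the continuous junctions of collectors do.

The second condition appears to follow from the absence of capillary recombination, which the reporter will check. Misclassification is limited by using valves and blind ends, and tamoxifen exposure and observer bias are covered by treated littermates and blinding.

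However, an unrecombined vessel is not necessarily unaffected. Capillaries drain directly into the collectors expected to be severely disrupted. Leaky or poorly draining collectors can alter upstream pressure, flow and tissue fluid, and capillary junctions remodel in response to their mechanical and inflammatory surroundings. Two weeks in a growing ear allows time for this. Deletion in blood vessels provides another possible route to altered fluid load. A capillary change is not established, but the expected phenotype itself makes it a real risk.

If the capillaries stayed constant, a doubling of collector irregularity would double the ratio. If their score also rose by half, the same doubling would appear as only a 1.33-fold effect. If their buttons became more continuous and their score fell by a quarter, a 1.5-fold collector effect would appear as a doubling. Neither the ratio nor the reporter distinguishes these cases. A nonsignificant capillary difference with six mice per group would also be too imprecise to establish a stable denominator. The division would thus trade modest technical noise for a possible bias of unknown direction in the very effect size being sought.

That noise can instead be handled using the Cre-negative littermates, which the deletion cannot affect. Stain, mount and image both genotypes together in balanced batches with fixed settings, and average the undivided collector scores to one value per mouse. Estimate the genotype difference and its confidence interval with batch as a blocking factor, expressing it relative to the control collector mean if a fold change is wanted. Report the capillary score as a separate outcome, and do not divide by it.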